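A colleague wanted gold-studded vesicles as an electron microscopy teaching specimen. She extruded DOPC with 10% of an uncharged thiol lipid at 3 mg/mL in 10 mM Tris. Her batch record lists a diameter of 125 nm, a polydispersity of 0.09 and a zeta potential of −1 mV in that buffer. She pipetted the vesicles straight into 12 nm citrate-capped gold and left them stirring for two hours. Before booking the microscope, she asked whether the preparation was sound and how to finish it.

Her direct mixing is appropriate. It becomes unreliable when the membrane is negative, as happens with the phosphate-bearing thiol lipid DPSH. In low salt, such vesicles repel citrate gold before sulfur can touch the metal. Her thiol lipid is uncharged, however, and her vesicles are essentially neutral in the working buffer. That barrier is absent, so she can keep her formulation and proceed as usual.

1. Set aside bare vesicles and untreated colloid as references, diluted to match the reaction.
2. For each preparation, add 100 µL of the vesicles to 220 µL of stirring colloid containing roughly 1 mM gold atoms. Keep the salt low so that the gold stays dispersed.
3. Stir for two hours at room temperature, as she did.
4. Measure the mixture and both references by dynamic light scattering. Look for a Z-average increase on the order of two gold diameters, together with polydispersity near 0.2 or below and no separate gold or aggregate peak. Movement of the fitted vesicle peak alone is insufficient, because it can occur without binding.
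5. Repeat at several gold-to-lipid ratios and keep the highest loading that does not aggregate. The amounts above are only starting points for her lipid.
6. Put thiol-free vesicles through the same procedure if she intends to credit the attachment to sulfur. A size increase does not identify a chemical bond.
7. Image the chosen preparation beside the bare vesicles. This will help her judge how the particles are distributed, since a larger average diameter does not establish complete coverage.

Her existing mixture can go straight to step 4, using leftover stocks as references. If it meets those criteria, she can book the microscope.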